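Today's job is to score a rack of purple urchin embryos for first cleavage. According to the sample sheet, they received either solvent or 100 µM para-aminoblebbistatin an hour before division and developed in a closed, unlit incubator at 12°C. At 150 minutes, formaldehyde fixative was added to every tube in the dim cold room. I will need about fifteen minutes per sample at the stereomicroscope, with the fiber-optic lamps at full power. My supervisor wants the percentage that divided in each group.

This drug and these lamps make me pause, because living embryos can escape the block after 5–7 minutes of intense white light, with no washout. That requires a live cell whose myosin can resume work. These embryos developed in darkness and were fixed before meeting any bright lamp, so my lighting cannot change whether they divided. I can use as much light as I need and count in the ordinary way.

I will have someone code the tubes, then resuspend each gently and scan the sample in a regular pattern so that no embryo is counted twice. I will aim for 200 fertilized embryos per tube and class each as unfurrowed, furrowed or completely divided. The percentage divided is 100 times the number completely divided, over the total scored.

Elongated or slightly pinched embryos count as undivided, since those shapes are expected during arrest. So does a single cell with two nuclei. I will report each treated percentage beside its solvent control and read the difference as the effect of the inhibitor.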